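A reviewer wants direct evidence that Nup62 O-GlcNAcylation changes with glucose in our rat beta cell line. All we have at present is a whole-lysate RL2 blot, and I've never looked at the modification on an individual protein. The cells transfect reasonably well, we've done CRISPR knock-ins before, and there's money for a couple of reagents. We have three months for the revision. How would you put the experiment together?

I'd immunoprecipitate endogenous Nup62 and blot with RL2 and anti-Nup62. It is abundant and heavily modified, so you shouldn't need a knock-in. Buy Thiamet-G and an IP-validated rabbit antibody that recognizes rat Nup62.

Use your paper's glucose conditions, or start with 5 versus 25 mM for 24 hours, with a mannitol control. Include overnight 1 µM Thiamet-G as a positive control. Lyse in 1% SDS, heat, shear, and dilute tenfold into Triton buffer with protease inhibitors and 10 µM Thiamet-G. Denaturing removes Nup54 and Nup58, which are also modified and run nearby.

Use 2 to 4 µg antibody per 0.5 to 1 mg lysate, alongside control IgG. Crosslink it to the beads, because heavy chain runs just below Nup62. Quantify RL2 over Nup62 by two-color fluorescence in four independent experiments, and show that free GlcNAc competes away the signal.

RL2 may miss modest changes on such a heavily modified protein. If even Thiamet-G barely increases the signal, switch to GalT Y289L labeling with a clickable PEG mass tag and look for a shift in Nup62. If the IP itself fails, use lightly expressed FLAG-Nup62. A terminal tag can sometimes reduce a protein's modification, so check a weak or negative FLAG result by mass tagging native Nup62 in lysate.

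Allow three weeks for the pilot and four for replicates, leaving a month for either fallback.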